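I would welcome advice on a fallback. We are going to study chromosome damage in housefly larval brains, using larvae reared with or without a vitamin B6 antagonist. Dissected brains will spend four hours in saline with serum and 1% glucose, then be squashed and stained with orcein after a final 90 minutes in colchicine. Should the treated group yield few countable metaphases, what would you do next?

I would ask whether the exposure had undermined the method used to observe it. A preparation that works in controls can falter in treated tissue if the treatment changes the target of one of its reagents. Your antagonist, together with sugar, might make spindles harder to dismantle. You could then mistake escaping cells for toxicity and lower the dose until the damage vanished too.

The precedent is in Drosophila pyridoxal kinase mutants, which have reduced levels of active B6. In 1% glucose, colchicine leaves spindles in about four in ten of their mitotic brain cells. A different insect and a chemical deficiency make this a lead to test and no more.

So search your squashes for anaphases, and compare tubulin staining between the groups. If treated brains retain more spindles, try 1.7 mM tyrosine in every dish for the full incubation. It roughly halves resistance in Drosophila without a detectable change in breakage. Adopt it only if your spindle counts fall while aberration frequencies hold steady. Avoid pyridoxal phosphate as a routine additive, because in the mutants it improves arrest at the price of suppressing the damage.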